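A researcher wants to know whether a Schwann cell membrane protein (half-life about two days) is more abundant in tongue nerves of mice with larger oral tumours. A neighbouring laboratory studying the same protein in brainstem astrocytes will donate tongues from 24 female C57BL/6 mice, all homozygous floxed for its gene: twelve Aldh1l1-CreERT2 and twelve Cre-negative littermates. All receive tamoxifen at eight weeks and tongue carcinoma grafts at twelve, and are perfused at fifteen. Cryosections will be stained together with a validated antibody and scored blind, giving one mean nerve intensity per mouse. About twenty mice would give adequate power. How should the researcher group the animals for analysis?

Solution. Start with what pooling assumes. Using all 24 mice would meet the power target, provided that a deletion intended for astrocytes leaves the protein in tongue nerves untouched. Because the floxed gene encodes the very protein being measured, that assumption needs examining.

First consider where Cre acts. Aldh1l1 is an astrocyte marker within the brain, but it is also expressed outside it, including in some peripheral glia. Systemic tamoxifen reaches those cells, so recombination in tongue Schwann cells or their precursors is a credible risk, although its extent is unknown.

Next follow the timing. Tamoxifen should have largely cleared by grafting, making its direct effects, or new recombination prompted by the tumour, minor concerns. Any deletion at eight weeks is permanent, however. Seven weeks is roughly 25 protein half-lives, so affected cells would have essentially none left at perfusion. Their descendants would inherit the deletion if the tumour stimulated Schwann cell proliferation. A single mean intensity per mouse would disguise this patchy loss as low expression and could flatten the relationship with tumour size. Adjusting only for a genotype offset would not repair a flattened slope.

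Then consider the remaining sources of variation. Sex, background, floxed alleles and tamoxifen exposure are shared, while common staining and blind scoring limit measurement bias. None requires further grouping. The real cost of separating genotypes is power, since twelve mice fall short of twenty, but adding animals that may be unable to make the protein does not reliably recover it.

The researcher should therefore group by Cre status, using the twelve Cre-negative mice for the primary regression of intensity on continuous tumour size and reporting the Cre-positive mice separately. The one precaution is to treat a null result as inconclusive until about eight more comparably treated Cre-negative tongues are added. Schwann cell deletion is far from certain, but it is plausible enough that keeping the genotypes apart is clearly the sounder choice.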